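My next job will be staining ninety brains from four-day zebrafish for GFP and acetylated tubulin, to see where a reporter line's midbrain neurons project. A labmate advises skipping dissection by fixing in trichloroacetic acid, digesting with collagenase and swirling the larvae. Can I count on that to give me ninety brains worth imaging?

I can't count on the number, since the yield hasn't been established. It can deliver intact brains, though, and at this age both my antibodies show cell bodies and fine projections afterward. That's worth ten spare fish.

I'll anesthetize them, leave them refrigerated overnight in 2% trichloroacetic acid in PBS/1% Triton X-100, and wash. They'll have 10–20 minutes in collagenase at 1 mg/mL in PBS, ending with rinses as breakup starts, then a gentle swirl.

If plenty survive and stain as usefully as hand-dissected clutchmates, I'll run the batch with extras for losses. If adjusting digestion time can't achieve that, I'll dissect.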